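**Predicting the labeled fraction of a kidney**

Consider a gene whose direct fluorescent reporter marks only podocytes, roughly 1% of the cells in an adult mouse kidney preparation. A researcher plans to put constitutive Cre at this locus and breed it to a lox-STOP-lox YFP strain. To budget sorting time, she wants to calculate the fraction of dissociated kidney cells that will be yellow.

Cre and its target coexist from fertilization, so every ancestral stage counts. If p(s) is the probability that a still-unrecombined lineage switches during stage s, its final labeling probability is

P = 1 − ∏[1 − p(s)].

Adult fluorescence informs only the last factor. One early p(s) near 1 turns 1% into nearly 100%. This probably explains whole-body labeling by Cre at Tnfrsf17 (BCMA), an adult antibody-secreting-cell gene briefly transcribed in 4- to 8-cell embryos.

She should therefore inspect every stage from oocyte through early post-implantation. Transcripts flag risk without determining p(s), so she must also measure her first litter.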